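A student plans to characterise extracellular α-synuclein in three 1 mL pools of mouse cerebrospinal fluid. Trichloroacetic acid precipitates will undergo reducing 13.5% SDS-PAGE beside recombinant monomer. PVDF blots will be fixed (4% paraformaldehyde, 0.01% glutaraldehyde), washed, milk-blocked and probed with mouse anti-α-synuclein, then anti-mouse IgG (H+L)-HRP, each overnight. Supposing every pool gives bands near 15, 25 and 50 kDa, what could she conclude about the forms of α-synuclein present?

The tempting reading is a monomer near 15 kDa, with SDS-resistant dimers and larger oligomers near 25 and 50 kDa. That depends on every band arising through the primary antibody. Here, however, the sample comes from mice, and the secondary antibody recognises both chains of mouse IgG. Cerebrospinal fluid contains endogenous IgG, which trichloroacetic acid will precipitate and reduction will separate into heavy chains near 50 kDa and light chains near 25 kDa.

The amount is easily enough to matter. As a rough estimate, 1 mL of fluid contains micrograms of IgG, and more with any blood contamination, against nanograms or less of α-synuclein. Nanograms of IgG can give a visible band, and neither milk blocking nor mild fixation should prevent this specific binding. Both upper bands would therefore be expected in every pool even if all the α-synuclein were monomeric. The recombinant lane contains no IgG, so it cannot expose the problem.

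Artificial cross-linking by the aldehydes is not a credible source of the upper bands, because fixation occurs after the proteins have been separated and immobilised.

She could conclude that the 15 kDa band, if it comigrates with the standard, is consistent with α-synuclein that runs as a monomer under denaturing conditions. This does not establish its native state, since acid and SDS can disrupt assemblies. The 25 and 50 kDa bands are most likely IgG light and heavy chains and provide no evidence of oligomers, although they could conceal some. She should run a matched blot without primary antibody, on which those two bands should persist while the 15 kDa band disappears. She should then probe with a directly labelled primary, or a rabbit primary and a secondary cross-adsorbed against mouse IgG. Any surviving upper bands should be checked against fluid from α-synuclein knockout mice before being called oligomers.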